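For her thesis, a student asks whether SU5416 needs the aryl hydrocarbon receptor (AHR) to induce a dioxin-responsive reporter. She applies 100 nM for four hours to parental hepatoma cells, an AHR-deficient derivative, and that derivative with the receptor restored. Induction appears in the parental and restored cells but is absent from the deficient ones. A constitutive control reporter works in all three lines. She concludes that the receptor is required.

Question 1. When do SU5416 dependence tests mislead?

They mislead when they rely on uncalibrated CH223191. In short hepatoma assays, even 10 µM can leave the 100 nM response nearly intact, falsely suggesting AHR independence. Reports are mixed, so antagonist users should check locally against TCDD.

Question 2. Does that affect her experiment?

It does not, because she removed the receptor genetically and used no antagonist.

Question 3. How should she proceed?

She should compare induction over each line's own vehicle and report her conclusion. Loss and rescue show that AHR is required.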